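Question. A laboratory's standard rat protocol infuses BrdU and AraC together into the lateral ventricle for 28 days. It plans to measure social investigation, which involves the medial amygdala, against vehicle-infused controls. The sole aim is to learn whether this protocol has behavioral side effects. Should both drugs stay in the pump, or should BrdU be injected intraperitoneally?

Model answer. The behavior involves tissue far from the delivery point, and agents removed in transit may never reach such tissue. Ventricular BrdU and AraC appear to miss the rat medial amygdala, probably for that reason. This misleads anyone who takes unchanged behavior to mean that new cells there are unimportant.

No such inference is intended here. The protocol itself is under test, and whatever it fails to reach in this experiment it also fails to reach in routine use. Moving BrdU would test a different treatment.

Keep both drugs in the pump, at the standard concentrations and rate, and compare behavior with vehicle. Systemic labeling and proof of amygdala knockdown are unnecessary for this question.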